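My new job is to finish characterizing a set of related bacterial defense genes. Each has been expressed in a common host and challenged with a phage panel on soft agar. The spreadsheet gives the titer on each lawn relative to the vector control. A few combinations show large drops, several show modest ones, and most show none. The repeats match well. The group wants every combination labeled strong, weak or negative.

What does an unchanged count actually tell me? It says that about as many infections grew into visible plaques, but little about how many progeny each produced. A gene could reduce yield in every cycle and look inactive on every repeat. So the whole panel needs a liquid replication measurement before I assign labels, especially the apparent negatives.

I will check that expression leaves growth unaffected, match induction and exponential-phase density, and add one phage per hundred to thousand cells. A cell-free tube will give me the input. A pilot will show when the control has amplified at least a hundredfold but is still rising, probably around three hours. Then I will remove the cells and count phage on a single permissive host without the defense.

Fold replication is final titer over input, and protection is the log10 ratio of control to defended replication. I want three biological replicates, compared within each phage.

The case for liquid rests on one gene family, so I will show both assays together. The large plating drops count as protection either way.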